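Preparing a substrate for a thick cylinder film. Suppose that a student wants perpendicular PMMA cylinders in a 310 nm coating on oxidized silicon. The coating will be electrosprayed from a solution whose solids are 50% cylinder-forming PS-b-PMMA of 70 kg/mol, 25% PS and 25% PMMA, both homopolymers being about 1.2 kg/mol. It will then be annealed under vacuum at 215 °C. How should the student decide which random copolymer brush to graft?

Half of this film is very short homopolymer, and that makes the standard brush rules unreliable. For neat PS-b-PMMA, they place vertical PMMA cylinders near 70% styrene and vertical lamellae at 55–60%. In heavily blended, electrosprayed films about 300 nm thick, a 69% brush instead carries well-ordered horizontal cylinders. Lamellae made by adding PMMA-rich homopolymer can stand vertically on that same brush, or show mixed orientation, depending on composition.

The student should therefore regard 70% as an opening guess and measure the result. A trial piece is coated with the real blend and given the intended anneal. Grazing-incidence small-angle X-ray scattering then reports orientation over a broad area, while SEM of a cleaved edge shows how it varies with depth. If the cylinders are not upright throughout, other brushes are tried in the same way.

It is tempting to attribute any departure to blending, but that cause is not established, since the standard rules come from films that also differ in copolymer, brush preparation or processing. To test it, the student prepares a neat film beside the blend, with the same brush, thickness and coating method. Both are annealed together until the neat film orders, which probably requires a higher temperature and a longer time. Each is then imaged from above and in cross section.

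Upright neat cylinders beside flat blend cylinders show that blending changes the preference. When both lie flat, the surfaces or process favor that arrangement already. When both stand, the standard rule holds for those conditions. A neat film with a random interior leaves the matter undecided. The verdict belongs to the anneal used, as temperature alone can change orientation.

Whatever the comparison shows, the student should graft the final substrates with a brush on which the blend itself has given perpendicular cylinders from bottom to top.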